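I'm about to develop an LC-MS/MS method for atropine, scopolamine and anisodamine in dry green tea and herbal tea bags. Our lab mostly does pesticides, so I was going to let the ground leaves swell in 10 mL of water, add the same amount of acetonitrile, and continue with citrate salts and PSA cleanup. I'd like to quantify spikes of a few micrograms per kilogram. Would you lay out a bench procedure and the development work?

Leave out the swelling step to begin with. With citrate buffering, tropane alkaloids spiked into dried herbal tea give smaller peaks from equal volumes of water and acetonitrile than from acetonitrile by itself. Thirty minutes of shaking will not remove that disadvantage.

Start on the green tea, and follow these conditions as a set before adjusting any of them.

1. Weigh 2.5 g of dry tea and add 20 mL of acetonitrile, with no water.
2. Vortex for 1 minute, then shake for 30 minutes.
3. Add 1 g of magnesium sulfate, 0.25 g of sodium chloride, 0.25 g of trisodium citrate dihydrate and 0.12 g of disodium hydrogen citrate sesquihydrate.
4. Vortex and centrifuge, then clean the supernatant with PSA and magnesium sulfate.
5. Concentrate twentyfold into methanol and inject.

You should get stronger spike peaks than with water, although recovery may be incomplete. If anisodamine later limits your sensitivity, it gives a larger peak still with 10 mL of acetonitrile and no shaking.

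Next, test water on each kind of tea you will report.

6. Prepare wetted and unwetted blanks with the same acetonitrile volume, salts and shaking.
7. Within each group, spike one set before extraction and another in the final extract, at equivalent levels.
8. Calculate the raw area of the first set divided by that of the second. A lower value with water means more alkaloid is lost in preparation.
9. Compare the final-extract spikes directly. Smaller areas with water mean more ion suppression. If neither difference appears, water costs no spike signal in that tea.
10. Put naturally contaminated tea through both extractions. Spikes never have to escape from tissue, so you need this step to judge release.

Take the dry procedure forward to validation unless your comparison, including the contaminated tea, supports hydrating.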